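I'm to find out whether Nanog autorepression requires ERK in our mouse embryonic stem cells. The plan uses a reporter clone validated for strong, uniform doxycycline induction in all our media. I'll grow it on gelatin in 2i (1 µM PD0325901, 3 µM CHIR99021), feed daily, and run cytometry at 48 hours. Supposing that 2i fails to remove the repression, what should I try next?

Most people would first worry about uneven induction between media, but the clone's validation covers that.

What I haven't established is that blocking the pathway amounts to removing it. A block can let a fraction through, and a responsive system may need no more. I'm reminded of engineered T7 promoters in bacteria, which go on expressing under saturating repressor, the more so the harder they're driven.

My repressor is the MEK inhibitor, and my leak would be phosphorylated ERK. If I moved straight on to other pathways, I might abandon the right one. The specific trouble with 2i, which I couldn't deduce from bacteria, is that CHIR can raise phosphorylated ERK again from about 8 hours after each feed. How it does so is unresolved, and other labs' results are mixed, so I need my own time course.

Next, then, I'll separate the drugs in serum/LIF: neither, PD, CHIR and both, with two passages to adapt. The main test is 1 µM PD alone, which should keep ERK suppressed and abolish autorepression. I'll pair induced and uninduced wells in three biological replicates, and blot phosphorylated and total ERK across both feeding cycles. If repression vanishes under sustained suppression but stays where the signal returns, I'll infer dependence.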